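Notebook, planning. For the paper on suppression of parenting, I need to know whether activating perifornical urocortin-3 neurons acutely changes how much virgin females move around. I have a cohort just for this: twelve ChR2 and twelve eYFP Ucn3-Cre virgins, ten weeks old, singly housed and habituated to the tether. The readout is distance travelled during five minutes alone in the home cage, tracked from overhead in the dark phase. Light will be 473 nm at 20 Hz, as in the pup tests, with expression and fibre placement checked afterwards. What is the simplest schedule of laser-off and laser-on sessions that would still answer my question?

The smallest useful design seems to be five minutes with the laser off followed by five with it on. My instinct is to counterbalance or alternate, so I need to see whether either would buy anything.

Activity will not be constant over ten minutes. A mouse that has just been plugged in moves more and then settles, so a fixed order could make stimulation look sedating. But the eYFP females will settle on the same schedule. If my test is whether the change from off to on differs between groups, that decline cancels. Tether habituation and the familiar cage should keep it modest, and in the dark phase there should be enough movement left to detect a decrease.

Would reversing the order in half the mice be cleaner? These neurons can release a peptide as well as fast transmitter, and five minutes at 20 Hz could leave an altered state that outlasts the light. An off period straight afterwards might then contain part of the effect and shrink the contrast. Repeated alternation has the same weakness. Putting the baseline first avoids it, and I do not need to demonstrate recovery to learn whether movement changes acutely.

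Blue light could itself startle a mouse in the dark or warm the tissue, but the controls receive identical light, so the same comparison accounts for that. Individual differences in activity are partly absorbed by each female's own baseline. Twelve per group should reveal a substantial change, although a null result will only be as informative as its confidence interval is narrow.

I will run one session per mouse, with a fixed settling period after connection, five minutes off and then five minutes on at the pup test settings. I will interleave ChR2 and eYFP animals across the dark phase so that clock time favours neither, and compare their changes in distance. I am confident that this is enough, with no reversed order or second day.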